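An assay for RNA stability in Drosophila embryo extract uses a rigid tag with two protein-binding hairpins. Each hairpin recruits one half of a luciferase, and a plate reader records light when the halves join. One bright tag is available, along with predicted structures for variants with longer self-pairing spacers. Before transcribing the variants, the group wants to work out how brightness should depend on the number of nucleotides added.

Most people would first multiply the added nucleotides by 33 degrees, but following how the light arises shows why that fails.

Light requires the enzyme halves to meet. A rigid junction fixes the directions of their anchors, and flexible protein linkers compensate only slightly. Each base pair inserted between the anchors rotates one by about 33 degrees and moves it about 0.28 nm. Because a self-pairing insert provides both strands, N nucleotides create about N/2 pairs. Therefore:

Rotation ≈ 16.5 × N degrees, and extension ≈ 0.14 × N nm.

Setting rotation to 180 degrees gives N ≈ 11, where the halves face apart and light can vanish. The naive calculation predicts a full turn at that very length. Setting rotation to 360 gives N ≈ 22, where the halves realign about 3 nm farther apart and light should partly return. Thus orientation ranks ahead of distance.

Junction geometry can shift these positions by a few nucleotides, toward 8 and 18 for example. Support comes from one scaffold family, so confirm the pairing and scan N from 0 to 24 at equal RNA concentrations.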